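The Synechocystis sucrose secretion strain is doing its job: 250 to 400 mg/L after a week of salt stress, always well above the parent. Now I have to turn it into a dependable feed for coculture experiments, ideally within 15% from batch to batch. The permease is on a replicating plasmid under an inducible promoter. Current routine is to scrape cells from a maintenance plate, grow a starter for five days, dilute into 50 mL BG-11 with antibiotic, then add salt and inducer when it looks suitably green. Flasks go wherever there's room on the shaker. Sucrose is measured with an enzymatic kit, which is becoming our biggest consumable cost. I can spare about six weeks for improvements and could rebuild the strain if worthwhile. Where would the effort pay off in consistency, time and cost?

Put the effort into the culture routine and the assay, and keep the strain for now. Your range is roughly 23% either side of its midpoint, and uncontrolled light, inoculum and induction density could easily account for that.

Spend the first week making a bank of single-use vials from one good producer, in 5 to 8% DMSO at minus 80 °C. Start each batch from a vial, and inoculate from an exponential starter to OD730 0.1. Add salt and inducer at a fixed density, say 0.6 to 0.8, using your present concentrations. Reserve shaker positions with matched, measured light, hold 30 °C, standardise flasks and closures, and replace evaporated water by weight. Buffering with 20 mM HEPES or TES at about pH 8 also helps.

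Alongside that, replace the kit with bulk invertase and a glucose oxidase/peroxidase assay in microplates. Digest at about pH 4.5, include a no-invertase blank, and make standards in your salted medium. Check it against the kit on a dozen samples, and freeze aliquots of one supernatant as a control for every plate. Simply scaling the kit down to microplate volumes is a good alternative if you haven't already.

In weeks two and three, run a daily time course, since sucrose may plateau early enough to save several days. Use the remaining weeks for three independent, staggered batches in triplicate, checking each for contaminants on rich agar, because heterotrophs will eat your product.

If the feed is cell-free medium, the surest route to 15% is to pool, filter sterilise, assay and dilute to 250 mg/L with matching salted medium, then freeze it. Remember that antibiotic, salt and inducer all reach the partner organism.

I'd move the permease into a neutral chromosomal site only if output declines with passage or live cocultures must run without antibiotic. Segregation and retesting could take all six weeks, so if the latter applies, start now in parallel.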